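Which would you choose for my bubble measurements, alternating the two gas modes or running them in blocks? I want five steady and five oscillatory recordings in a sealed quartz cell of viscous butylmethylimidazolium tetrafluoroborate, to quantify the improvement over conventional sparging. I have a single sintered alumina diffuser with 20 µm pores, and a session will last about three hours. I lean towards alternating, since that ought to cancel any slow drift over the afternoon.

Choose blocks, with the steady block first. With your liquid and diffuser, steady bubbles can be about a third smaller in mean diameter once the cell has been oscillated. Alternating would expose at least four of your five controls to that change, and could take half or more off the difference you measure.

Here is how I would run it.

1. Assemble the cell with the diffuser clean and dry. Do your leak checks and focusing without letting oscillation reach it.
2. Sparge steadily until the diameter reaches a plateau, then make all five steady recordings.
3. Turn on the oscillator, bring the outlet flow to the same value, and make the other five. Your fractional improvement is the difference between the block means divided by the steady mean.
4. Go back to steady gas at that outlet flow and record once more. Present this as a third condition, giving the time since the switch.
5. For an independent repeat, empty and clean the system, dry it fully, and make sure you recover the first plateau.

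Your concern about drift deserves its own preliminary run. Give a clean, dry diffuser steady gas for the full three hours, and longer if the size is still moving. Then oscillate, return to steady gas, and spend an hour sizing bubbles just as they leave the surface. If those are back at baseline while the ones in the bulk are still small, you need only let the liquid clear.

Please don't substitute a standard rest period for this check. The change may wear off in half an hour or so, or it may stay until you clean or dry the system. Nor is the cause settled, although liquid pulled into the pores by reverse pulses is one possibility.

If you see bubble size return to baseline, you may alternate, allowing that delay after every oscillatory recording. Otherwise, keep the steady block first and clean and dry between sessions.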